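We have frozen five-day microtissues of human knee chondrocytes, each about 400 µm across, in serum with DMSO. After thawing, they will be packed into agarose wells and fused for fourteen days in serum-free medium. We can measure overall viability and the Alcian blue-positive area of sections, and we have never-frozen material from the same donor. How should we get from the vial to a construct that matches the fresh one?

Start from what viability counts. With uniform cell density, a dead shell of thickness t on radius R holds a fraction 1 − (1 − t/R)³ of the cells. For R = 200 µm and t = 10 µm, that is 14%, so a microtissue with no living surface reads 86% viable.

Fusion joins surface to surface. Two such shells would make a dead band 20 µm wide, apparently trapped in matrix. Hence expect persistent pale seams and less glycosaminoglycan.

Direct dilution into serum-free medium can create this shell. It removes DMSO and protein together, and the sudden fall in protein osmotic pressure presumably kills exposed cells. It follows that the two changes should be separated.

Thaw at 37 °C. Using warm solutions, wash each 1 mL in 10 mL of DMSO-free medium containing 90% serum. Soak five minutes in 50% serum and five in 10%, then wash into serum-free medium. Fuse at 2% oxygen.

The mechanism is unproven, so compare stepwise-washed, directly diluted and fresh microtissues by confocal live/dead imaging and day-fourteen staining.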